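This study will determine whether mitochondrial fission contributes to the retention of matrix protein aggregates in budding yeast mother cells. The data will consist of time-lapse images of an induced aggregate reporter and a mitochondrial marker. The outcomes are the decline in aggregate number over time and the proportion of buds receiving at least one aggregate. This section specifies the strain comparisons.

The natural first choice is to compare dnm1Δ with wild type. However, unopposed fusion creates nets that concentrate aggregates, potentially masking or reversing a retention defect even after volume normalization. That strain will therefore serve only as a morphology control.

Our primary comparison will be wild type against dnm1Δ fzo1Δ, which remains tubular. We will probe residual clustering with dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous. Slower clustering together with increased bud inheritance will be attributed to impaired remodeling, since both double mutants also lack fusion.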